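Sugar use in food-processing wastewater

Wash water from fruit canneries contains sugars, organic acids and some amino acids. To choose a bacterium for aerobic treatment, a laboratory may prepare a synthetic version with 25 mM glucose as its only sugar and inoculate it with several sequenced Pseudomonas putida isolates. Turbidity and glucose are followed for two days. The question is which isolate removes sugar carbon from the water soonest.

The natural first move is to pick the isolate with the steepest glucose curve. This may merely select the fastest producer of gluconate, an oxidation product that leaves all six carbons in the water and escapes the glucose assay. Cells may consume it only much later. Screening genomes is no safeguard, because some Burkholderia, for instance, convert most of their glucose this way without any annotated glucose dehydrogenase.

Instead, measure glucose, gluconate and 2-ketogluconate in the starting water and in filtrates taken throughout growth, especially as glucose runs out. Sum their millimolar concentrations and multiply the decrease in that sum by six to obtain net sugar carbon consumed in mmol/L.

Imagine that 2 mM glucose remains beside 15 mM gluconate and 3 mM 2-ketogluconate. Glucose has fallen by 92%, but the pool has gone only from 25 to 20 mM. Just 30 mmol carbon/L, a fifth of the sugar supplied, has been consumed.

Rank isolates by this pool in replicate cultures. Conversion differs even among colony variants and is too sparsely documented to predict, so check each candidate in the intended medium.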